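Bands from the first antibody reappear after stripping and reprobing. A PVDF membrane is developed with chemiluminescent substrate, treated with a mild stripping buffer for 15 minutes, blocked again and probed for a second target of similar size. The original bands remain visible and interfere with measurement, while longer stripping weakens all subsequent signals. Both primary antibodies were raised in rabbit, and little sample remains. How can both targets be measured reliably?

The most reliable solution is to probe each target on a separate blot. Mild stripping has probably left the first primary bound, so the anti-rabbit secondary detects it again, while longer stripping removes sample protein. Divide the remaining sample between narrow lanes, use a high-sensitivity substrate and normalise each blot to total protein.

If there is only enough for one run, replace one primary with an antibody from another species and use cross-adsorbed fluorescent secondaries in separate channels. Directly labelling the two rabbit antibodies with different fluorophores also works, although it is less sensitive and usually requires carrier-free antibodies.

The existing membrane may also be usable. Inactivate the old HRP with 30% hydrogen peroxide for 30 minutes at 37°C, wash, reblock and probe with a non-rabbit primary and a cross-adsorbed secondary. If only rabbit antibodies are available, try one strip in 62.5 mM Tris at pH 6.8, 2% SDS and 100 mM 2-mercaptoethanol for 30 minutes at 50°C in a fume hood. Wash thoroughly and treat the result as semiquantitative.

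Before reprobing, confirm that the old bands have gone, using substrate alone after peroxide, or secondary plus substrate after stripping. On future blots, detect the weaker target first.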